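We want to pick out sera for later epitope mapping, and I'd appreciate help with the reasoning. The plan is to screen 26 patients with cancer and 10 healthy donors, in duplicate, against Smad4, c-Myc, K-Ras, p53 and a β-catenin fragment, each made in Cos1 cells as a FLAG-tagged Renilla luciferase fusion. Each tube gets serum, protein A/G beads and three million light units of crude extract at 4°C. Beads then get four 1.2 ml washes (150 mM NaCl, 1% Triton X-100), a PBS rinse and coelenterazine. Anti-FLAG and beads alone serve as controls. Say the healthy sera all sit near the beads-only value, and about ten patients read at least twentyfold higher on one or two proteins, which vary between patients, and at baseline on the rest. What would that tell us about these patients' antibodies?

Protein A/G captures serum IgG, and luciferase stays on the beads through the washes when that IgG holds the fusion protein. Light above the beads-only value therefore reflects how much fusion a serum binds, while anti-FLAG confirms that each fusion can be precipitated and detected.

In principle, a serum could bind Renilla or FLAG, or simply make the beads sticky. However, all five fusions carry the same tags and go in at the same three million light units, so such a serum should light up across the panel. Your positive sera are at baseline on three or four fusions, which serve as tag controls for each patient. An inherently sticky fusion would also read high with healthy sera or beads alone. Neither explanation fits twentyfold signals on targets that differ between patients.

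The result would mean that about ten of the 26 patients, roughly 38%, have antibodies, most likely IgG, that selectively recognise one or two of these tumour-associated proteins, with the targets varying by individual and no detectable reactivity in your ten healthy donors. The remaining patients have no detectable antibodies to these five constructs.

Take the positive sera forward for epitope mapping, each against the protein it recognised, starting with the strongest signals whose duplicates agree. Truncated versions of those fusions can be run in the same assay to locate the binding regions.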